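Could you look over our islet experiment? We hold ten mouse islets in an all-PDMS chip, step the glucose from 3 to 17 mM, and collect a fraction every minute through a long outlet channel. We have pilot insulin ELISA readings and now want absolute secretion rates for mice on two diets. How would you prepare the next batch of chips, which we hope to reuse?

An outlet reading reflects what the islets secreted minus what the device retained, and PDMS readily retains protein. Block it with Lipidure-CM5206, a phosphorylcholine polymer, paying particular attention to the solvent. Deposited from straight ethanol, it may give almost no protection. A chloroform-rich mixture works, probably because the swollen rubber takes in polymer chains and grips them on drying.

Working in a hood with glass and PTFE, combine 36 mg polymer, 0.5 mL absolute ethanol and 4.5 mL chloroform to give 0.5 wt%. Use a spare to find a short exposure that causes no lasting warping or separation. Fill and drain your bonded chips, then let them regain their shape and stop losing weight, since chloroform residue would injure the islets. Sterilise and flush with buffer.

The effect should persist through several ethanol washes and heat sterilisations. However, it rests on limited albumin evidence. Pass an insulin standard at your expected concentration through an islet-free chip, divide outlet concentration by inlet concentration, and repeat after cleaning.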